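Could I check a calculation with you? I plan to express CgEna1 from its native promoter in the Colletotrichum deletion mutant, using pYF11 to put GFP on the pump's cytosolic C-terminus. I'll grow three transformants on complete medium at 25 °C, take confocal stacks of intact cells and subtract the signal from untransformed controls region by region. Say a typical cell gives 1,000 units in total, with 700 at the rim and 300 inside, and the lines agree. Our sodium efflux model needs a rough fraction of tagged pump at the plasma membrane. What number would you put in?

The arithmetic gives 700/1,000, so what matters is how well fluorescence tracks the pump. The wall, roughly 0.1–0.2 μm thick, can't be resolved from the membrane at about 0.25 μm resolution. However, your regional subtraction removes its autofluorescence, and a cytosolic tag has no obvious route into the wall. Even 100 leftover wall units would only lower the fraction to 600/900, or 0.67.

The internal signal is a little less certain, because GFP can outlast the pump in vacuoles, although acidity also dims it. If a third of that signal were free GFP, the fraction would rise to 700/900, or 0.78. Maturation pulls the other way. GFP takes roughly tens of minutes to become fluorescent, so some pump in transit is dark. Against a likely pump lifetime of hours, that might hide a tenth of the total, giving about 0.63 if it were all internal. Neither shift matters much for a rough input.

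I would put in 0.7, and try 0.6–0.8 to see how sensitive the model is. That describes tagged pump in complete medium at 25 °C.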